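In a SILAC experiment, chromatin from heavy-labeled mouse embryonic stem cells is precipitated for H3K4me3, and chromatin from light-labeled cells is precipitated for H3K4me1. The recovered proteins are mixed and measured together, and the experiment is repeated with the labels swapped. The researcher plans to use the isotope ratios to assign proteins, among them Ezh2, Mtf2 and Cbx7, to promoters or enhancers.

Question 1. What ratios should be expected for these three proteins?

The ratios should lie near one. All three are Polycomb proteins, which occupy wide domains around weakly active promoters. Recovery depends on the marks throughout those domains, where both modifications are similarly sparse. The PRC2 subunits Ezh2 and Mtf2 are likely to tilt toward H3K4me1, so picking the stronger channel would wrongly assign them to enhancers.

Question 2. Would agreement after the label swap validate that assignment?

It would not. Swapping controls for labeling artifacts, but both runs capture the same domains and can reproduce the same misleading tilt.

Question 3. How should the results be reported?

List each H3K4me3/H3K4me1 ratio with its provisional call, then flag every PRC1 and PRC2 subunit as unreliable on membership alone. Include Cbx7 even if it favors H3K4me3. Describe Polycomb enhancer calls as possible occupancy around repressed promoters, and leave other near ties ambiguous. The pattern rests on emPAI data from one cell line, so verify it against ChIP-seq across whole domains and their flanks.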